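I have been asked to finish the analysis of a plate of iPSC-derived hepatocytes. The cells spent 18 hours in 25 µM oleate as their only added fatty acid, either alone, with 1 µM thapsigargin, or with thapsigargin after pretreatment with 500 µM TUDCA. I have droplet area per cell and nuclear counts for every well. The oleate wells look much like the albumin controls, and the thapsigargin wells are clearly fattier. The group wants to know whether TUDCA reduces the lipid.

Could the medium be hiding a rescue? That happens when palmitate is pushed to around 200 µM for maximum staining. Fatty acids then supply much of the signal themselves, and TUDCA can appear inactive despite working at lower loads. In that case I would need a palmitate series with matched controls.

This plate has no palmitate, however, and its oleate wells already show that thapsigargin supplies most of the increase. The ordinary comparison is right. I will compare lipid per cell in the thapsigargin wells with and without TUDCA and report the difference.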